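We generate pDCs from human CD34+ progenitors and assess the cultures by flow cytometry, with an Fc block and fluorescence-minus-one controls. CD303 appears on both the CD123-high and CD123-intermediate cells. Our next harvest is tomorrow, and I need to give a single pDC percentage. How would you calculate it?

First, block an aliquot with purified human IgG plus TruStain FcX, starting at 2.5 µL apiece in 50 µL total. After 15 minutes at room temperature, stain without washing and compare with your current preparation. Intermediate cells can pick up CD303 antibody nonspecifically, probably through CD64, even after conventional blocking, and fluorescence-minus-one controls cannot expose that. The combination should remove most false signal while sparing CD123-high cells, but support is limited, so verify both effects. Divide CD123-high cells retaining CD303 by total live cells. Accept lingering intermediate staining only after confirming CLEC4C mRNA in sorted cells.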